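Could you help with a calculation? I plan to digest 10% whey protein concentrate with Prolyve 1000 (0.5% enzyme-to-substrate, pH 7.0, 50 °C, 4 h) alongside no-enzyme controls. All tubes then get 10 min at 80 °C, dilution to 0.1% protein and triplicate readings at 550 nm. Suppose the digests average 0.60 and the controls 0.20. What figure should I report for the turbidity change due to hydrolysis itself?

The subtraction gives 0.60 − 0.20 = 0.40, but it isolates hydrolysis only if heating adds the same turbidity to both sets. That is unlikely here. Ten minutes at 80 °C unfolds and aggregates much of the β-lactoglobulin in 10% whey, and peptides aggregate differently from intact protein. The heat could therefore create much of the gap or mask a larger one, and dilution won't reliably reverse it.

Take unheated aliquots of both at 4 h, dilute them and read immediately, or stop the enzyme with PMSF and treat the controls identically. That difference will give you the effect of hydrolysis itself. Your present figures support only an increase of 0.40 after hydrolysis followed by heating.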